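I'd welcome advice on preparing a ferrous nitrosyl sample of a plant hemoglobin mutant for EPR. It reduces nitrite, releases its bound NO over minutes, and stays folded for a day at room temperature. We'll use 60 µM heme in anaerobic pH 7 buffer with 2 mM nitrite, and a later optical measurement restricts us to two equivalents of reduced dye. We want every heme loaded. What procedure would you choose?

Many people would fear for a mutant's stability during preparation, but a day gives you ample room.

I would concentrate on the fact that your target keeps reverting, and you can afford to remake it only a few times. A generous supply hides that sort of loss by repairing it continually. With a meagre one, the repairs tail off and the population can settle well below full.

For your globin, making NO from nitrite oxidizes a heme, which the dye must reduce again. NO that dissociates and escapes takes that investment with it, so you could end up with a mixture and underestimate how much nitrosyl the protein can hold. This happens in leaky variants of cytochrome c nitrite reductase. Your protein may recapture NO well enough to avoid it, so treat it as a possibility to test.

I'd let the reduction run, then add an NO donor in large excess to shift the binding equilibrium toward the complex. In those enzymes this doubles or triples occupancy, to about full. Try 30 minutes with nitrite and dye, followed by 1.8 mM DEANO from a 20 mM anaerobic stock at pH 11 or above, and keep the sample capped. The enzyme variants get another hour, probably needing it for slow proximal ligand loss, but don't assume that timing carries over. Follow the heme spectrum at 10 µM with the same ratios and use the time at which it levels off. Finally, count spins against Cu-EDTA with and without donor. A rise toward one per heme would show that the donor belongs in your procedure.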